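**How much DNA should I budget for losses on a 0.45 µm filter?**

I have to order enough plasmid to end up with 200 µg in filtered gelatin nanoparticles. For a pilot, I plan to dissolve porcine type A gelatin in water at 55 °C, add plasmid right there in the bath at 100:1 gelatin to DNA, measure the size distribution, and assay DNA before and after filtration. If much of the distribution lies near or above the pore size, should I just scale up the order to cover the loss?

Change the mixing step before you estimate the loss, or you will be budgeting for needlessly large particles. Type A gelatin and plasmid combined in water at 100:1 and 55 °C give over twice the diameter you get at 37 °C or room temperature, and a much wider distribution. A filter preferentially removes the large end of a distribution, so your recovery figure depends on that choice.

Keep the hot bath for dissolving the gelatin. Then let the solution come down to 37 °C, add plasmid at the same temperature, and vortex at full speed for 1 minute. Size that batch and filter it the way you will filter the real one.

Calculate recovery as total DNA in the filtrate divided by total DNA loaded, using an assay that counts particle-bound DNA too. Light scattering alone won't give you this fraction, because it weights large particles heavily and says nothing about sticking to the membrane.

Order 200 µg divided by the recovery from the 37 °C pilot, and mix the production batch at 37 °C as well.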